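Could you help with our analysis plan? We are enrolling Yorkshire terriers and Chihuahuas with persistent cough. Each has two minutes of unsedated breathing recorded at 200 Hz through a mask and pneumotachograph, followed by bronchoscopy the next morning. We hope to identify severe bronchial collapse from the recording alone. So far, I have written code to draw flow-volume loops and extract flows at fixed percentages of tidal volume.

Make the duration of slow expiratory flow your primary outcome, measured on the flow-time trace. Expect severe cases to show a brief burst and then a lengthy tail. Because the burst contains most of the air, your fixed-volume readings can all land inside it and appear healthy.

First, choose five to ten regular breaths and correct any baseline offset. Have your code close expiration only when inspiration is sustained, or noise will truncate the tail.

Second, find where flow drops under 25% of peak on its way down. Divide the time from there to the end by total expiratory time, Te.

Third, graph the volume yet to leave, V(t), and compute 100 × ∫V(t)dt / (tidal volume × Te).

Specify beforehand that a dog's median above 0.14 on the first index, or at most 31% on the second, counts as positive. Review positives for leaks and resting pauses. Keep your bronchoscopist blinded, since these tentative limits may not distinguish collapse from other coughs. Retain the loops as secondary plots, because bronchitis can scoop them.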